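Being attached is always a matter of degree. A layer that holds while you prepare it may let go when you use it.

Take enzymes fastened to zeolite, a porous mineral, by a binding peptide. Wash them and they stay. But after mild crosslinking, a releasing solution still removes much of the enzyme. Assay only the particles, and you might think that it had died, when it has simply left.

Or take cancer cells on fluorescent gelatin, where dark holes signify digestion. A coating that withstands control cells can be torn by altered ones, probably because they pull harder. Once again, departure looks like destruction. Now consider a practical choice.

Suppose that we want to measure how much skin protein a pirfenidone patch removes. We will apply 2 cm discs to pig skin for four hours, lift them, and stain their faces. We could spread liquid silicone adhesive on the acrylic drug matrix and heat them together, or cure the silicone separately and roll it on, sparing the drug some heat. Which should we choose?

Notice that we measure a surface after pulling on it. If its anchorage is weak, it may no longer be there. Our silicone is the enzyme or the gelatin, and skin supplies the pull. Which construction holds is something that you have to know about these materials: the separately cured layer bonds poorly and can stay on the skin. We would then stain bare acrylic, find little protein, and congratulate ourselves on a gentle patch.

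So choose direct coating, which probably works because the liquid wets the acrylic before it sets. Pirfenidone tolerates the processing. Dry the matrix until solvent is below 1%, and lay down 15–20 mg/cm² of silicone, since around 10 the outcome depends on the process. Give it 20 minutes at 80 °C. Then lift some trial discs, and if gel smears or stays behind, correct the drying, thickness or cure before you stain.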